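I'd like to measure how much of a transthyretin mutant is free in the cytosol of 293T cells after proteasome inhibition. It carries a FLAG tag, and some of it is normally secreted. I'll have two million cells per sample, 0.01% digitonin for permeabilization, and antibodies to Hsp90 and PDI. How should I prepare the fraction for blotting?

You will be defining location by what purifies together, and anything that tags along will inflate the answer. Loose pigment, for instance, follows photosynthetic complexes through purification and passes for a built-in component until a further gradient removes it.

Your fellow travellers are transport vesicles containing transthyretin. The customary 16,000×g spin leaves them suspended even when all the PDI pellets, giving only an upper bound on free protein extracted.

Permeabilize for ten minutes on ice, spin at 16,000×g for ten minutes, and then clear at 100,000×g for 30 minutes at 4°C. The final supernatant should contain Hsp90 and lack both PDI and the vesicle marker ERGIC-53. Confirm that anti-FLAG beads deplete the mutant without added detergent, while an irrelevant antibody does not.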